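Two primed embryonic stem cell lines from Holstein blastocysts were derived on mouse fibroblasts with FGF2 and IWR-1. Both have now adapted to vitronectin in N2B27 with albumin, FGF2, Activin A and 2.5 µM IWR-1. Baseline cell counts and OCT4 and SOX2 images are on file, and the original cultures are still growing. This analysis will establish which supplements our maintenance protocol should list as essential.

IWR-1 will be retested, because its necessity on feeders probably reflects WNT that the feeders supply. Each line will receive IWR-1, 3 µM CHIR99021 (a WNT activator), both or neither for four to five passages, with withdrawal on feeders as the positive control. We will then compare growth and staining.

We expect OCT4 and SOX2 loss only in that control and with CHIR99021 alone. This would make IWR-1 dispensable on vitronectin over that period, although the cells remain WNT-sensitive. Results differ between laboratories, so any line losing markers with neither compound will keep IWR-1.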